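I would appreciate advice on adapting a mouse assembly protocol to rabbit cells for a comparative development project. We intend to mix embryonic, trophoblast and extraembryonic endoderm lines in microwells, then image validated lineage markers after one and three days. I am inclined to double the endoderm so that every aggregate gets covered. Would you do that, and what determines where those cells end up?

I would start without doubling. In mouse assemblies, extra endoderm can wrap the embryonic cluster so thoroughly that trophoblast cannot reach it. Not every lab sees the same thing, and you will have to check whether it carries over to rabbit.

The likeliest reason is competition for the embryonic surface, since mouse endoderm sticks to it more firmly on average than trophoblast does. The causal link has not been established. Endoderm cells are also soft, which might let them close around the cluster once there are enough. My advice is the same under either explanation.

Use the mouse numbers as a first guess: five endoderm, five or six embryonic and about fourteen trophoblast cells per microwell. Beside that, run ten endoderm cells with everything else matched. Over three repeats, assess about 100 aggregates per dose on each day for trophoblast exclusion, full coats and two single, touching compartments inside one layer. You will learn whether dose matters, though not why.

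If doubling repeatedly increases exclusion, take five, exploring intermediate doses if final coverage is patchy. Otherwise, double only for consistently more correct aggregates.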